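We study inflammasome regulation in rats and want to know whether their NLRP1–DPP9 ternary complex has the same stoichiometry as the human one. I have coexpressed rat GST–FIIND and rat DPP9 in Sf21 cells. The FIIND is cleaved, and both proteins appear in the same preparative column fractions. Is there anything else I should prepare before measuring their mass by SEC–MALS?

Yes, prepare a second batch that also expresses free UPA. Human FIIND remains tightly folded together after cleavage, so it supplies too little of the extra UPA that ternary assembly requires. It still copurifies with DPP9, but that weak association is lost during SEC–MALS. Rat proteins may differ, and findings across labs are mixed, so test both conditions.

1. Align the sequences to locate the rat equivalent of human residue 1213, where UPA begins. Fuse SUMO directly there, allowing host proteases to produce the native N-terminus.
2. Express your current pair with and without this construct.
3. Perform GST capture, tag cleavage, and gel filtration, avoiding void and oligomer fractions.
4. Analyze both at 0.5–1 mg/ml, fitting overlapping peaks individually.
5. Calculate expected masses from the rat sequences. For orientation, human DPP9 dimer is about 200 kDa, rising to 250–265 with one FIIND and one UPA.

If the heavier species appears only with SUMO–UPA, keep that construct. If it appears in both batches, investigate whether rat FIIND releases UPA or simply binds more tightly before calling it ternary.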